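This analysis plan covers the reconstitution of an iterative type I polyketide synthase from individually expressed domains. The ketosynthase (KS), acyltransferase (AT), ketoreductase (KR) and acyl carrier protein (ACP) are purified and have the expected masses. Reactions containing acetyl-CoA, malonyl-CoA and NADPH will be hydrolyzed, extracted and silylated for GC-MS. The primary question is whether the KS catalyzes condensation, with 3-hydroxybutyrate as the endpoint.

The first experiment will compare the native ACP with *E. coli* ACP, each at 100 µM holo protein. A native-only design risks a false negative, because an excised carrier may accept substrate yet support no condensation, even after its boundaries and conditions are changed. Support for the substitution is narrow, so its value here will be judged by product formation.

Before interpreting any reaction, we will establish KS priming and carrier loading by mass spectrometry, including a no-AT control for self-malonylation. Neither loading nor CoA release will count as condensation. A positive peak must match the standard and be suppressed by KS omission and by mutation of the catalytic cysteine to alanine.

Product with the native carrier will establish that the original pairing works. Product with only the bacterial carrier will establish KS competence and implicate the excised ACP. Absence with both will be reported as inconclusive, prompting tests of KR activity on each acetoacetyl-ACP and of the intact synthase, in case the KS fragment is defective. No outcome will establish the native rate or final product.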